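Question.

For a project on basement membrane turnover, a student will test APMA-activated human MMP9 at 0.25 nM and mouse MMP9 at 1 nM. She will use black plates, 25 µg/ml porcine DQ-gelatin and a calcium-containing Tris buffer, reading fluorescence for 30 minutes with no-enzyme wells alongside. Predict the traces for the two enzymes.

Model answer. Background glow from the substrate need not mislead her, because the no-enzyme wells measure it.

Offering one substrate to enzymes from two species can make an active enzyme seem dead, but only if that enzyme fails to cleave it. This reportedly happens with human DQ-collagen IV, on which 1 nM human MMP9 gives a signal and mouse MMP9 does not, for reasons unknown.

Her wells contain no collagen IV reagent. The substrate is porcine gelatin, which both enzymes cleave, and her concentrations are suitable starting points for each. Both traces should therefore rise above the blank within the 30 minutes. She should run the assay as written and subtract the blank slope from each initial slope.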